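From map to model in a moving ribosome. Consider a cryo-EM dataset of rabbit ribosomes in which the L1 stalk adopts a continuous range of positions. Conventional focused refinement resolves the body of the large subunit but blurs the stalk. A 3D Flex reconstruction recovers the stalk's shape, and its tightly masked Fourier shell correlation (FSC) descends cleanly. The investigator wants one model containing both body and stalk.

Half-map agreement measures signal only when the noise in the halves is independent. A shared deformation model may break this condition, and a tight mask conceals the failure if the correlated noise occupies the solvent.

The investigator therefore compares masked and unmasked FSC curves from the unfiltered half-maps of both reconstructions. A healthy unmasked curve falls earlier than its masked counterpart and lies near zero until Nyquist. Persistent or renewed high-frequency correlation, seen only in the flexible reconstruction, suggests overfitting.

In that event, the two maps take different roles. The flexible map positions the stalk alone, provided the stalk's local resolution is distinctly coarser than the affected range. It is low-pass filtered to that resolution or slightly coarser, and a known stalk structure is fitted under distance restraints, without side-chain interpretation. The conventional map is then the refinement target for the full model, with reference restraints preserving the stalk.

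The artifact is not inevitable, and its effect on molecular density is uncertain. With a healthy unmasked curve and improved density, the flexible map can be used throughout, to its local resolution.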